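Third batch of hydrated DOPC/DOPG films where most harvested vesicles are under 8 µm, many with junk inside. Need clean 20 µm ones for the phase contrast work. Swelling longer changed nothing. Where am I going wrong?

The likeliest problem is the method itself. Plain film hydration tends to give small vesicles with others trapped inside, and extra time rarely helps. I'd switch to swelling on PVA, which works well with charged lipids.

Dissolve 5% (w/v) high molecular weight, fully hydrolyzed PVA in water at about 90 °C. Spread 100 µL on a clean coverslip, drain the excess and dry for 30 minutes at 50 °C. Spread 10 to 20 µL of 1 mg/mL lipid in chloroform on top, dry under vacuum for 30 minutes, then swell in 200 mM sucrose for 30 to 60 minutes. Tap gently and collect with a cut tip.

If you need to avoid polymer, check three things in your current method. First, a thick film gives multilayered junk, so spread about 5 to 10 µg of lipid per cm², ideally on roughened Teflon, and dry under vacuum for two hours. Second, salt screens the repulsion that separates the layers, so use 10 to 20 mol% DOPG, prehydrate with warm, humid nitrogen for 15 minutes, and swell undisturbed overnight in plain sucrose at 37 °C. Third, vortexing or brisk pipetting breaks the biggest vesicles.

To find where it goes wrong, grow one film on a coverslip and look before harvesting. Large, clean vesicles there implicate your handling, while dense lumps and tubes point to film thickness or salt.

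With either method, dilute the harvest about fivefold into glucose of matched osmolarity in a BSA-blocked chamber and wait 20 minutes. The large vesicles sink first and look dark in phase contrast, so you can draw off much of the small material from above. Expect to pick your 20 µm ones from a mixture.

If too few are clean, electroform in sucrose on ITO at 10 Hz and 1 to 1.5 V for two hours, which usually works well up to about 20% DOPG.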